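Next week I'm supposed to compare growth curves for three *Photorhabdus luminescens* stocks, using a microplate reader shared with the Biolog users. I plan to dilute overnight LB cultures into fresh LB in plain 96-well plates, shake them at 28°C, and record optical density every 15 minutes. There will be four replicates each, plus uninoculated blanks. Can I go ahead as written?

All my comparisons rely on one routine liquid, and a liquid that doesn't suit the organism can flatten every curve together. I remember that risk from metabolic profiling of this genus: Biolog's IF-0a is reported to inhibit it, and the tested strains can't use inorganic nitrogen.

For either problem to arise, my cells would have to meet that fluid or depend on inorganic nitrogen. They will be in LB from start to finish. It contains no IF-0a, supplies plenty of peptides and amino acids, and is an ordinary growth medium for *Photorhabdus*.

The plan can run unchanged. I'll start the stocks at equal density in LB, subtract the blanks, and compare growth rates over the exponential part of the curves.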